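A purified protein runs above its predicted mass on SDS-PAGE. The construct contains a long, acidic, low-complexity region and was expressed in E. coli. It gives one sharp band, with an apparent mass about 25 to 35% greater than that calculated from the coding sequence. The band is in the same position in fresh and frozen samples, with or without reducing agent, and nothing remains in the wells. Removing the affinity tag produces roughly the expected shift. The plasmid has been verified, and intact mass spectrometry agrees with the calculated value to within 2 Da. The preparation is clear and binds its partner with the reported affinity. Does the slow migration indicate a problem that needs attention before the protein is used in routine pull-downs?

No, the slow migration is not a problem, and you can go ahead with the pull-downs. Acidic, low-complexity regions bind SDS poorly, so these proteins move more slowly than standards of the same mass. An apparent excess of 25 to 35% is well within the usual range for this kind of sequence.

The intact mass is the deciding evidence. Agreement to within 2 Da rules out extra sequence or any modification large enough to explain the shift. The single sharp band, the expected change on tag removal and the normal binding affinity all support a sound preparation, so further characterisation would add nothing useful.

A few habits will make the routine work easier:

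- Record both the calculated and apparent masses, along with the gel system, because the offset can vary with acrylamide percentage and running buffer.
- Run an input lane of the purified protein on each gel, and check that its apparent position doesn't overlap the partner's. If it does, change the gel percentage or detect by western blot.
- Measure concentration by A280 with the calculated extinction coefficient, or at 205 nm if aromatic residues are scarce. Acidic proteins often respond weakly to Bradford and Coomassie, so band intensities can misrepresent stoichiometry.

Use the calculated mass for all molar concentrations. When you publish, one sentence in the figure legend noting the anomalous migration and the confirmed intact mass is enough.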